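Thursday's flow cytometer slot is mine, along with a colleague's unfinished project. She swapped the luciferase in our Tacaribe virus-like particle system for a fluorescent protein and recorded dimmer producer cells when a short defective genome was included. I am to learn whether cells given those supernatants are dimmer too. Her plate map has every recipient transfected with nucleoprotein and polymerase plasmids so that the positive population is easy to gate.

Easy gating could cost me the effect. Surplus nucleoprotein and polymerase probably relieve competition inside the cell, whichever instrument reads it. I'll rely on untransfected recipients, provided their control fluorescence clearly exceeds background from polymerase-free producers and fades with supernatant dilution. Her supplemented recipients will get the same supernatants in parallel. For each group, I'll divide background-subtracted mean fluorescence across all live cells with the defective genome by that without. Support for masking is slim, so I'll look for it directly, as a reduced ratio that returns toward one with helpers.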